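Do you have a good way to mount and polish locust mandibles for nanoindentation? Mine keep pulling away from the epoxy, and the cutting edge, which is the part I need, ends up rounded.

The gap is probably causing the rounding, because an unsupported edge polishes away quickly. Cuticle usually pulls free because it is waxy or still drying and shrinking.

Cut off the mandible's base, remove the soft tissue, rinse briefly in ethanol and dry for two or three days over silica gel. Use a low-viscosity, slow-curing epoxy in a small mould, vacuum impregnate so the cavity fills, and cure at room temperature for 48 hours. Gluing the mandible to a scrap of cured epoxy first lets you hold the cutting edge perpendicular to the section plane.

Approach that plane with P1200, P2500 and P4000 paper, then use 3 and 1 µm diamond on a hard, napless cloth with light pressure. Finish with only a minute or so of 0.05 µm alumina, since long polishing on soft cloth rounds edges. Inspect between steps, and if a gap opens, dry the block and refill it under vacuum.

If rounding persists, switch to diamond lapping films, or face the block with an ultramicrotome diamond knife, which is often best for the outermost few micrometres.

Start with indents about 200 to 300 nm deep, roughly 5 µm apart and as far from the resin. Drying makes cuticle harder and stiffer, so for lifelike values, rehydrate and retest after your dry measurements, rechecking the interface for swelling.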